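It is easy to read a dark cell as a resting one when sorting fibroblasts from an injured mouse heart. Yet soon after a heart attack, a fluorescent reporter for the activation protein αSMA misses most cells containing that protein, probably because it lags behind. The "negative" tube therefore holds many activated cells. A promoter's name tells us which cells a tool is meant to mark, while its actual coverage must be measured.

**Worked case**

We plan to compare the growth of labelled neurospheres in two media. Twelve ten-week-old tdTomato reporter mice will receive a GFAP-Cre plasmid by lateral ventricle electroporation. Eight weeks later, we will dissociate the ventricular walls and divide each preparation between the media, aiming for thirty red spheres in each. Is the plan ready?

Here too, a promoter is being trusted to cover a population, and any cells it misses will go on functioning unseen. The plasmid corresponds to the heart reporter, and the sphere-forming cells to the dark but activated fibroblasts. Total sphere yield will be normal, but there will be essentially no red spheres to compare.

The cases differ in their remedy. In the heart, harvesting on a validated later day can help, whereas even eight weeks does not help here. Adult ventricular electroporation mainly labels the ependymal layer and misses the sphere-forming lineage, probably because the route selects the cells. Its labelled cells produce a few neurons in vivo, but only transient clusters of 5–10 cells in culture.

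The plan should therefore use tamoxifen-induced GFAP-CreERT2 reporter mice, accepting that deeper astrocytes will also recombine. Pilot about three animals, fix a size threshold that excludes small clusters, and passage the red spheres to confirm self-renewal. Set the final cohort size from the yield of full-sized red spheres per mouse.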